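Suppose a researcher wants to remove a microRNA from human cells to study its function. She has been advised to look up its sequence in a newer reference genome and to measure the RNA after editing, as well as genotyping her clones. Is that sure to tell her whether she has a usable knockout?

Identical RNAs carry no record of their origin, so with several matching loci, genotyping alone leaves loss unverified. Chromosome 6's miR-1275 and miR-4466 also match transcribed ribosomal repeats, which older references largely exclude. Yet transcription need not produce mature RNA: in MCF-7, annotated-gene deletion eliminates miR-1275's RT-qPCR signal. Results vary by lab, so she must measure.

Yes, a clear parental signal falling to blank establishes a usable knockout, although persistence names no source. She should list candidates from a complete assembly, assay parents and two confirmed clones with spike-in and blank, and keep clones that lose the signal.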